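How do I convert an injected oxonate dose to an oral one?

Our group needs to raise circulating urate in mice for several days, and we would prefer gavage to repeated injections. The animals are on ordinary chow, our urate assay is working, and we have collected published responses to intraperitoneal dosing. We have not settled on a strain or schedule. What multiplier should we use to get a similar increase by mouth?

Best answer: No multiplier is dependable, because even a very large oral dose may inhibit uricase incompletely. Chow-fed ICR mice gavaged with 1.5 g/kg twice a day for one to three days can look much like saline controls four hours after the last dose. Including 1.5 g/kg inosine each time gets them to only about 120 µM.

Yet oral potassium oxonate by itself, at 250 mg/kg daily for a week, can elevate serum urate in male Kunming mice fasted before sampling, with kidney injury as well. Strain, dose, duration and assay all differ, so you cannot credit any single factor. Findings vary among labs, and neither outcome is guaranteed in yours.

Do this instead:

1. Take effect sizes only from work matching your species, strain, route, dose, duration, purine intake and sampling time.
2. Test your chosen schedule against saline in a few animals. If it includes inosine, also test each compound separately.
3. Collect blood near one, two, four and eight hours to separate a missed peak from no response.
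4. Examine the kidneys if you choose the week-long course.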